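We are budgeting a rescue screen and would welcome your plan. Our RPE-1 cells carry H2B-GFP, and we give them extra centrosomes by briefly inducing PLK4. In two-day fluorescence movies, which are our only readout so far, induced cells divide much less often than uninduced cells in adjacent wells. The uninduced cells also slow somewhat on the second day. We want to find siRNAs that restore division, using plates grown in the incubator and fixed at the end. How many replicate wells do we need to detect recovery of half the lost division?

Division counts like yours come from cells that have experienced two things together: the induction and two days of repeated illumination in a stage chamber. Adjacent control wells account for the second only if induced cells are no more sensitive to it. Extra centrosomes can restrain proliferation by themselves, but your movies cannot tell you how much of this gap will survive in an incubator. That matters greatly for the budget, because halving the gap roughly quadruples the wells required.

First, compare the filmed controls with their normal growth in culture. Their slowing could reflect crowding or imaging stress. Run the pilot below even if they prove healthy.

Next, split induced and uninduced cells from several independent inductions into filmed and unfilmed plates. Match the reporter, density, medium, control siRNA and timing. This is the step on which the budget rests.

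Fix all four groups together and score them with one assay that needs no movie, such as dilution of a cell-tracing dye, to obtain the proportion p scored as divided among n cells.

Calculate uninduced minus induced for the filmed plates and again for the unfilmed plates. The difference between those gaps estimates the contribution that depends on imaging. Its standard error is roughly √[Σp(1−p)/n] over the four groups. Cells sharing a well are not fully independent, so check agreement among inductions too.

If a gap D persists without filming, design the screen around it. Half rescue is D/2, so you need about 16s²/(D/2)² wells per condition, where s is the standard deviation among unfilmed wells. This gives about 80% power at a two-sided 5% threshold, and correcting for many siRNAs will raise the number.

If the unfilmed gap vanishes, with an interval tight enough to exclude a useful effect, hold the order, because your screening plates would have nothing to rescue. Use unilluminated wells on the stage to separate light from chamber effects, correct whichever is responsible, and verify that division returns.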